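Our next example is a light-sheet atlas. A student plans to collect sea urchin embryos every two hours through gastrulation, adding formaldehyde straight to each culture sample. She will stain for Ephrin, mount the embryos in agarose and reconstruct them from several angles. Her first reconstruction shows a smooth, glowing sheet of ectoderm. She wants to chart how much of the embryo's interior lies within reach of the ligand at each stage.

Notice that the formaldehyde goes straight into seawater. Under those conditions the ectoderm loses its cytonemes, the delicate basal threads that bear most of its Ephrin up to 15 µm inward. Ordinary buffered formaldehyde and methanol do the same. The sheet still glows, so she has no warning, and no number of viewing angles can recover a missing structure.

At each time point, she should instead take off the seawater and give the embryos 20 minutes in PEM fixative, which supports the cytoskeleton. The letters stand for PIPES, EGTA and magnesium. A reasonable first attempt uses 100, 5 and 2 millimolar respectively, at pH 6.8, with 4% formaldehyde. She should use twenty volumes or more at room temperature, so that leftover calcium cannot exhaust the EGTA.

Those amounts come from general practice, so how will she know they work? She stains spare embryos with phalloidin and finds the threads by confocal microscopy. Then she confirms that they remain detectable after mounting in her light-sheet instrument. Only then should she collect the series.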